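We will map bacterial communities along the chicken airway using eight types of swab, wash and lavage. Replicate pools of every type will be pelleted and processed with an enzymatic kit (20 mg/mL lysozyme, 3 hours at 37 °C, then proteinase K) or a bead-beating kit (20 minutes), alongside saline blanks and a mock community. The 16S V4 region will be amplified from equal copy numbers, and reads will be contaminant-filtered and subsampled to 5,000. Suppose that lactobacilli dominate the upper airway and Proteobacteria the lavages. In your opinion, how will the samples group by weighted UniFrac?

Weighted UniFrac responds mainly to shifts of abundant organisms across long phylogenetic branches. Replacing lactobacilli with Proteobacteria moves much of the community between phyla, producing a large distance.

Extraction could compete with this, because lactobacilli have tough walls while Proteobacteria lyse readily. However, three hours in concentrated lysozyme followed by proteinase K is a thorough Gram-positive treatment, as is 20 minutes of bead beating. As a rough illustration, halving lactobacillus recovery would reduce an 80% share to 67%, whereas bringing it down to 20% would require a sixteenfold bias. Modest differences are likely, but one that large is not, and the mock community should reveal it.

Low-biomass lavages could also acquire reagent Proteobacteria, which equalising copy numbers would not remove. Contaminants would have to supply much of the filtered signal to determine grouping. Pelleting pooled material and filtering against blanks make that unlikely, although the weakest samples may scatter. A depth of 5,000 reads is ample for dominant lineages.

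The samples should group mainly by airway site and sample type, with lactobacillus-rich upper airway samples separating from Proteobacteria-rich lavages along the first axis. Neighbouring sites may overlap, so eight distinct clusters are not expected. Extractions of the same sample type by the two kits should lie close together, with only a small kit offset.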